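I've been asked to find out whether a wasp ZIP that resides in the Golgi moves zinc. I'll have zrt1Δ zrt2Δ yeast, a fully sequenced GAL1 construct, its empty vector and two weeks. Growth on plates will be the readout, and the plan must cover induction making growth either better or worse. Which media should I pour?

A cloning error would be the first worry, but the sequencing disposes of that.

What strikes me is that this protein imports nothing. It shifts an existing stock, and shifting stock can create a glut in one place along with a shortage in another. Either might slow a cell.

My instinct would be to blame an emptied Golgi and feed it zinc. But there is a precedent, admittedly a lone one, for this kind of ZIP hindering uptake mutants, probably through a cytosolic glut. In that case zinc would worsen growth, and I couldn't tell transport from two independent stresses.

So I'll pour plain galactose plates and galactose with 20 µM TPEN, which penetrates cells, keeping a lower dose ready in case the vector strain struggles. Plates with 3 mM ZnCl₂ are optional support. If induction slows growth, my criterion will be that the ZIP strain itself does better on TPEN, which I'll record as consistent with zinc entering the cytosol.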